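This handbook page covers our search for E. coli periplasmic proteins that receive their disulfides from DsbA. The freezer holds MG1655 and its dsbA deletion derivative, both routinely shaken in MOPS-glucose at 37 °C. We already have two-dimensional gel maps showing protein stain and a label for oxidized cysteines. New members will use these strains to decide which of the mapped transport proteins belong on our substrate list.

1. **Grow each strain in completely filled, sealed 15 mL screw-cap tubes as well as shaken flasks.** With ample oxygen, some substrates form disulfides without DsbA, so even identically aerated flasks can hide their dependence.
2. Inoculate thinly, so most protein is made after oxygen drops. OD600 0.01–0.02 is an untested starting suggestion.
3. Monitor spare tubes, because opening admits air. Harvest at OD600 0.4, or earlier if growth is flattening.
4. Immediately mix 1.8 mL with 200 µL of ice-cold 100% (w/v) trichloroacetic acid to halt thiol reactions. Chill for at least 20 minutes.
5. Block free thiols, reduce, label and run gels. Normalize both signals to EF-Tu, GapA and GroEL, since total label depends on DsbA.
6. Divide wild-type label per protein by the mutant value within each condition. Shortlist reproducible ratios of at least 1.5, and inspect vanished spots, since unoxidized substrates may be degraded.
7. Verify that sealing greatly lowers mutant OmpA labeling, because this approach has had little replication. Otherwise, suspect bubbles, medium oxidants or oxidation during handling.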